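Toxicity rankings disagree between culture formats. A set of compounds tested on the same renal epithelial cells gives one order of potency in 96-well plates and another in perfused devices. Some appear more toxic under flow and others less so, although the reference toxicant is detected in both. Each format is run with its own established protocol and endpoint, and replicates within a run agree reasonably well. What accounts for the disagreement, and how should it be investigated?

The likeliest explanation is that the protocols differ in exposure and endpoint, so the disagreement cannot yet be attributed to flow. Devices can absorb lipophilic compounds, lowering apparent potency, while perfusion replenishes compounds that become depleted in wells. Serum binding, duration and endpoint also shift rankings. Short plate assays can miss slow injury, and effluent KIM-1, if used, can respond to the reference yet stay flat while another compound kills cells. Real differences in transporter activity or basolateral access come next.

First confirm that the shifts reproduce across independent runs. Then test two compounds shifting in each direction, plus the reference, with matched cell batch, medium, duration and a direct viability endpoint, such as ATP or live/dead counts. Include static devices to separate flow from material effects, and measure concentrations by LC-MS in wells and effluent, including cell-free controls.

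If rankings converge, protocol or exposure was responsible. Otherwise, test transporter inhibitors such as probenecid or cimetidine, and favour the format that better matches known human toxicity.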